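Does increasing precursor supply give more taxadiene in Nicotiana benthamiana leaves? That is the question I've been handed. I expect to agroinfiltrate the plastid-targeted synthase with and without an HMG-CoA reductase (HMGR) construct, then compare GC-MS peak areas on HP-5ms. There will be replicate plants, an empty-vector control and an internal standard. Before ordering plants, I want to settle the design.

I also need leaves given HMGR without the synthase. HMGR, especially when truncated, raises a host compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. None of my planned controls would reveal the false gain, because the booster itself produces it.

I'll compare full scans of synthase-only, booster-only and combined extracts, watching for extra ions at 218, 203, 175 and 147. If there's overlap, I'll start by trying different oven settings or another column. I'll quantify once taxadiene stands alone, and otherwise call the effect undetermined.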